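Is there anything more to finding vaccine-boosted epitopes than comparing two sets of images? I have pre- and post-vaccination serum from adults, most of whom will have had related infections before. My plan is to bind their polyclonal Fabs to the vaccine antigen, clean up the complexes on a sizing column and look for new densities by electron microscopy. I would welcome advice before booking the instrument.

Comparing two maps on the vaccine antigen is standard, but it shows only Fabs that stay attached through the column. Memory cells from earlier infections can respond through avidity even when each binding arm lets go quickly. A Fab dissociating at 0.01 per second is essentially gone after 30 minutes without rebinding, and loading extra won't rescue it.

Give those antibodies a target they may prefer. Express antigens from strains that circulated earlier in your donors' lives, and run both serum samples against every antigen, including the vaccine's, in individual reactions. Call a site boosted when it appears or strengthens between samples on the same antigen. Your answer is all such sites taken together. An older antigen imaged only after vaccination can't tell you what changed.

This rests on sparse evidence, and loss on the column is a likely explanation that remains untested. To check an extra site, isolate a matching monoclonal if you can and measure its Fab kinetics on both antigens. Weaker but measurable binding to the vaccine version supports recall.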